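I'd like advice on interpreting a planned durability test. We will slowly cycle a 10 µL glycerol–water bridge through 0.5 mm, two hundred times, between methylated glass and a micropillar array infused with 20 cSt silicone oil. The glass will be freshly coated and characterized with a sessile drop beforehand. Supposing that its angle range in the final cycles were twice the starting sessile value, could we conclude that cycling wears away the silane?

You could not, because your two measurements differ in exposure to a lubricant as well as in wear. A lubricant that reaches a surface without fully wetting it can make a drop's edge harder to move, probably by forming a small ridge there. That looks much like damage.

Your pillars provide the oil, and the bridge provides its route to the glass. You could end up condemning an intact coating. Chemical similarity offers no protection, as silicone oil has an inferred angle of about 35° on methylated glass.

Oil transfer alone can take the range from about 14° to about 30°. The pillar end does almost all the sliding, while the angle on the glass traces a sloping loop without plateaus. Track both ends, and look for a radius change below 0.1 mm on the glass against about 0.5 mm on the pillars. Confirm transfer with dyed oil, since the ridge may be too small to see. Then cycle a sessile drop's volume on a fresh, unworn slide before and after oil reaches it. If that range also doubles, your bridge result gives you no evidence of wear.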